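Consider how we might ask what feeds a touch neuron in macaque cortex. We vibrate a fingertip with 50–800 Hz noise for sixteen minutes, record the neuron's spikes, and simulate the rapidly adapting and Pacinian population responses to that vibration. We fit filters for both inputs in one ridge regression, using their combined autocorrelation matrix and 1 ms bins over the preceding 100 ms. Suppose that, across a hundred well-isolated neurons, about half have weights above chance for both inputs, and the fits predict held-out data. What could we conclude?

Let's draw one vibration feeding two simulated populations, with both pointing at our neuron. Because they share a stimulus, their responses are correlated. If we fitted each separately, a purely Pacinian-driven neuron could easily acquire a rapidly adapting filter. But we fit them together, and the off-diagonal blocks of our combined matrix account for that overlap. Each filter is estimated with the other input taken into account.

Ridge does put some sharing back, since it favours spreading weight across similar predictors. For that to explain half our neurons, the inputs would need to be nearly interchangeable, or the penalty very heavy. Here, rapidly adapting fibres favour the low end of the band, while Pacinian fibres respond to much smaller, faster vibrations, so broadband noise gives them substantially different time courses. We also have about 960,000 bins for 200 weights, and roughly ten thousand spikes if a neuron fires ten times a second. We should have enough independent variation to separate them without heavy shrinkage.

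We should also ask whether the second input merely patches errors in our model of the first, such as a missed nonlinearity. That could give us small extra weights in some cells. It is less likely to produce substantial second filters across fifty neurons, given how differently the classes are tuned. We can size it by comparing each joint fit with the better single-input fit on held-out data, since good prediction alone doesn't show that both inputs are needed.

So we can reasonably conclude that about half of these neurons carry signals from both rapidly adapting and Pacinian channels, with the filters describing each contribution's sign and timing. That is functional convergence, inferred through simulated afferents. It doesn't tell us whether the channels meet in brainstem, thalamus or cortex, or that the remaining neurons receive only one.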